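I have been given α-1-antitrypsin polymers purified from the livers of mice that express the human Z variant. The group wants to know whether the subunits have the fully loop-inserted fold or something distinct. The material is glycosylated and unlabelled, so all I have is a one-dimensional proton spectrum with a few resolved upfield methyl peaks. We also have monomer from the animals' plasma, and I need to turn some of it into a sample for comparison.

Whatever I call distinct will be defined by my reference, so its inserted strand has to be complete. My instinct is to cleave with Glu-C, which turns over without being trapped. But it cuts at P5–P4, leaving the new strand of sheet A four residues short. Methyls near the base of the sheet then move by up to about 0.3 ppm, and I would blame that on polymerisation. A melting curve would not warn me. I need chymotrypsin, which cuts at P1–P1′, even though much of my monomer will be lost as covalent complex.

First I will check that the monomer matches the polymer's variant and glycosylation as closely as possible, since plasma and liver glycans differ. I will set aside plenty and pilot the digest, because enzyme activity varies.

Then I will mix bovine chymotrypsin with antitrypsin at about 1:1.5 by moles, leave it overnight at 37 °C, and quench with an inhibitor cocktail covering serine proteases. Anion exchange follows, in 20 mM Tris, pH 8.0, with a 0–1 M NaCl gradient. SDS-PAGE will show which fractions hold cleaved protein without complex or intact monomer, and mass spectrometry will confirm the cut.

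I will record both samples in one buffer at one temperature, aiming for 328 K to sharpen the polymer lines. My reporters are valines 145, 173, 311 and 321. Should I need fresh assignments, I can make labelled Glu-C product in bulk, assign it near 321 K without deuteration, and transfer peaks within 0.05 ppm in ¹H first, allowing larger moves only if structurally sensible. For now I can compare only proton shifts. With carbon data I would map Δδ = √[ΔδH² + (ΔδC/4)²].

If monomer remains, I will run a Glu-C sample too, since mismatches unique to it reflect strand length. Support for this approach in liver polymers rests on few peaks, so I will inspect each reporter. Agreement would support the inserted fold, but would only indirectly constrain the linkage.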